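Dear colleague,

When does darkness mean that nothing is there? One antibody draws huntingtin clumps as bright rings, while another stains the same clumps right through. The centres contain protein, and the first antibody's site is probably just less accessible there, though nobody knows why.

Or take thioflavin T, a dye that glows on amyloid fibrils. Mix amyloid-beta monomers with an amphipol polymer and the dye barely responds, although electron microscopy shows plentiful fibrils. The polymer possibly blocks the grooves where it binds. In each case, a lone probe misses material that is present, perhaps because it cannot reach its site. That brings me to your project.

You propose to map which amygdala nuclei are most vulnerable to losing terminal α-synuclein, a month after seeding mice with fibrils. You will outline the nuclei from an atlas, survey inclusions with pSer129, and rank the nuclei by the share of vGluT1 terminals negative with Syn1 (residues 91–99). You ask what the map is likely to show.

I expect the most affected nuclei to look strikingly empty, partly for the wrong reason. Syn1 is your lone probe, and its epitope adjoins the fibril core. Aggregated protein may escape it as the centre of a clump escapes the ring-drawing antibody. Your ranking could then follow aggregation while you labelled it depletion.

Because a concealed epitope may resemble lost protein, please confirm the map with Syn9027, against the C-terminal residues 130–140. Use three adjacent series from seeded and control mice, one for each of these antibodies and one for pSer129, which could compete at the C-terminus. Rank the nuclei by intensity loss with each antibody separately. On the little evidence available, those values should agree much better than the negative counts. Call a nucleus depleted when both signals fall, and mark any extra Syn1 loss as possible masking.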